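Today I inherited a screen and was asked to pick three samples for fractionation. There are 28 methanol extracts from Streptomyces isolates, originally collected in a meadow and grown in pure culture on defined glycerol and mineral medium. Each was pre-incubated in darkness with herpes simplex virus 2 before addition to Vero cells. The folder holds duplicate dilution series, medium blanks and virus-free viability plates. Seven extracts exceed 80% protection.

I should first decide whether I can take protection at face value. Alcoholic extracts pre-incubated with an enveloped virus bring pheophorbide A to mind. In leaf extracts, traces of that chlorophyll breakdown product can explain a whole hit, even with dark incubation. For leaves, I would quantify it, predict its contribution from a pure compound curve, and favor samples exceeding the prediction. Experience varies between labs, so anyone screening foliage should check its potency in their own assay.

These samples, though, are pure Streptomyces cultures fed glycerol and minerals. The bacteria make no chlorophyll, and the medium contains no green material. The pigment has no source, so I have nothing to subtract. I will rank on measured protection in the ordinary way.

First, I will check that infected and uninfected controls separate well and that the medium blanks are inactive. Their scatter will give me an estimate of noise.

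Second, I will set aside doses that harm uninfected cells. I will also flag any that raise their signal, since stimulated metabolism can pass for protection.

Third, I will keep extracts whose protection rises with dose, passes 80% at a non-toxic concentration, and stands clearly above the blanks.

Fourth, I will order those by the lowest dose giving strong protection, using the margin from toxicity to settle close calls. Duplicates are a slim basis for weeks of chemistry, so I will repeat the leaders on another day before settling on three.

Fifth, I will partition those between ethyl acetate and water, assay both phases, and fractionate whichever retains activity, running viability alongside.

Finally, I will use LC-MS to find features enriched in active fractions relative to inactive neighbors, compare them with known bacterial metabolites, and test pure candidates. I can begin the ranking this afternoon with the data already in the folder.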